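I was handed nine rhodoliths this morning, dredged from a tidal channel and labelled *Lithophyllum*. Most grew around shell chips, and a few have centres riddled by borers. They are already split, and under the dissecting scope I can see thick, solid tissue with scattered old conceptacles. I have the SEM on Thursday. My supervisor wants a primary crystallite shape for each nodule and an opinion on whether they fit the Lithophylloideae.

The decision that matters most is where I zoom in. That solid tissue is mainly perithallus, whose primary crystallites often look like ragged rhomboids or granules. Dissolution and recrystallization might be responsible, though that is unproven. If I score there, I could call a plate-bearing alga granular. I need the hypothallus, however old it looks.

1. I will survey each vertical fracture at low magnification and find the cells growing directly on the shell.

2. Where borers have destroyed that layer, I will go to the buried conceptacles. Prostrate cells spreading over a roof, near the pore canal, form a secondary hypothallus that I can use.

3. I will raise the magnification where neighbouring hypothallial filaments meet. My target is the outermost wall layer, with crystallites parallel to the membrane. I will leave out the radial secondary rods and the grains lining the lumen, and skip cross walls, which have little or no primary calcification.

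4. I will look for thin, closely packed rhomboids about 0.3–0.4 µm across, possibly stacked. I need them face-on, since plates seen edge-on resemble rods tracing the cell outline.

5. I will confirm the shape in several cells, write the tissue beside each score and compare nodules in matching tissue. Granules in the perithallus will not cancel rhomboids in the hypothallus.

6. If a nodule offers no hypothallus, I will try epithallial and meristem side walls. If those show only irregular grains, the entry will be "undetermined".

Rhomboidal plates plus radial secondary rods would support Lithophylloideae, although species names would need other characters or DNA. I should also mention that published schemes use epithallial and meristem walls, and that hypothallial rhomboids are not known to be exclusive to this clade. The evidence for choosing this tissue is thin and other labs report mixed results, so I will first check it on a sequenced voucher.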